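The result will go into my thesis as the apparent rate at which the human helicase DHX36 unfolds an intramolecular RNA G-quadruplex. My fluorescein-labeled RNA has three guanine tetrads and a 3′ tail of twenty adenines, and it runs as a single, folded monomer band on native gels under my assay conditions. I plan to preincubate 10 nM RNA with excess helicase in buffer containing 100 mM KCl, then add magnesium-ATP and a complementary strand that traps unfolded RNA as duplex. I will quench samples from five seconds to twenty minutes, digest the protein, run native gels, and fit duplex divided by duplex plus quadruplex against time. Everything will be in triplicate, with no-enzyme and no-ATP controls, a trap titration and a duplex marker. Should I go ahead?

Duplex can form without any help from the helicase, because a complementary strand captures RNA whenever the quadruplex opens spontaneously. A three-tetrad RNA quadruplex in 100 mM KCl is very stable, however, so this route should be slow, and the no-enzyme control measures it directly. DHX36 can also loosen a quadruplex simply by binding, which might leave some RNA ready for capture after preincubation. That contribution would appear in the no-ATP control, so it would not be mistaken for ATP-driven unfolding.

The gel reports capture, which occurs one step after unfolding. If opened RNA often refolds before meeting its complement, the observed rate will rise with trap concentration. If excess trap instead draws enzyme away from the substrate, the rate will fall. The planned titration reveals both behaviors and identifies a concentration range where neither dominates.

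The product also retains a 3′ adenine tail, so DHX36 could load onto it and unwind it. Released RNA would then either reanneal with the trap or refold and enter the reaction again. Reannealing leaves the signal unchanged, whereas substantial refolding would give an incomplete endpoint that shifts with trap concentration. The twenty-minute time course and the titration would together make that visible.

Fluorescein may differ somewhat in brightness between duplex and quadruplex, since nearby guanines quench it. A modest difference would bend the curve only slightly, and a large one would show as a change in total lane signal as conversion proceeds. Taking the ratio within each lane cancels loading differences, while digestion removes protein-bound species that could obscure either band. The single monomer band and the duplex marker make the band assignments secure.

None of these risks is likely to undermine a result reported as an apparent rate under the stated conditions. Preincubation with excess enzyme largely removes initial binding from the kinetics, and the sampling covers more than two orders of magnitude in time. The experiment can go ahead as planned, with good confidence.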